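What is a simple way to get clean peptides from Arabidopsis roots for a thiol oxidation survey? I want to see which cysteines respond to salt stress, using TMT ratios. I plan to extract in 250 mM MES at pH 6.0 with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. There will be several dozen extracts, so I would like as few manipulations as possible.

Most people would add alkaline buffer and then do SP3, the ethanol-driven cleanup on carboxylate magnetic beads. Plan on SP3 without the adjustment. Mouse lysates bind efficiently straight from your buffer, N-ethylmaleimide included, and raising their pH just costs a step. That is established for mammalian material, so give your roots a single trial aliquot.

Take 200 µl of sheared, blocked extract holding 200 µg of protein. Mix in 40 µl of 50 µg/µl beads and 400 µl of absolute ethanol, put the tube on a magnet and save the liquid. Dry some of it for a gel. In neighboring lanes, load 10%, 20% and 100% of the corresponding input, prepared in matching buffer.

Should more than about a fifth remain unbound, the first thing to try is pH 7–8 on an aliquot that has finished blocking. After that, look at the ethanol fraction, bead quantity and DNA shearing. With about a fifth or less unbound, load the whole set unadjusted, wash twice with 80% ethanol and digest in 50 mM HEPES, pH 7.7.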